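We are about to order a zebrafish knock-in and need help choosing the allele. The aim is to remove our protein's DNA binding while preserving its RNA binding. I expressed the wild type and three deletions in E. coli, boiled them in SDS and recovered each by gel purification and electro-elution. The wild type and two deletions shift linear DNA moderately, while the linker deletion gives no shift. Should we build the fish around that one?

Your constructs are RNA binders made in bacteria, and SDS gel purification can leave host RNA attached. The linker deletion might simply carry more, concealing its DNA binding, so hold the order.

Retest all four with and without RNase A/T1 pretreatment, using equally aged aliquots and a DNA-plus-RNase control. Confirm that each treated protein is soluble and RNA-free, by gel and by A260/280 (roughly 0.5–0.7 after clearing fragments). Where RNA lingers or protein precipitates, try anion exchange or on-column urea washing and refolding. Pursue the deletion only if it still fails while equally clean wild type binds.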